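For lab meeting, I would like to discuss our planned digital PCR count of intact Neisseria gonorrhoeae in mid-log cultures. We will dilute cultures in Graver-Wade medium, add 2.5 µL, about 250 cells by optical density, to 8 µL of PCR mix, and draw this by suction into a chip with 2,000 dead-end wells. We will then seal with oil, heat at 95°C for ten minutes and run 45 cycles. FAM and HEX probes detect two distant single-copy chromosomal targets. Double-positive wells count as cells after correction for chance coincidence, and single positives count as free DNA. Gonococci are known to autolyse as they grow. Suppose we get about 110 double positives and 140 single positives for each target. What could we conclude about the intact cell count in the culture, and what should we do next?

The tempting reading is that 110 of 250 cells were intact and the rest had autolysed. However, optical density is approximate, gonococci carry several chromosome copies, and a diplococcus occupies one well, so the agreement of 110 + 140 with 250 validates nothing.

Chance coincidence explains few double positives. There are 2,000 − 110 − 280 = 1,610 empty wells and 2,000 − 250 = 1,750 negative for each target. Poisson correction gives 2,000 × ln(1,610 × 2,000/1,750²), or about 100 linked units.

Could these be unbroken free chromosomes? Pipetting usually separates distant targets, making a large contribution unlikely. Could the singles be cells in which one assay failed? Equal counts argue against one weak assay, and multiple chromosome copies make random dropout less likely.

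The harder question is when the DNA escaped. Before partitioning, cells leave growth medium for a liquid that is 8/10.5, or 76%, PCR mix, possibly containing detergent, and then undergo suction. Fragile gonococci might lyse there, each scattering targets into several wells and mimicking autolysis in culture. A purified DNA standard or a sturdier bacterium could perform perfectly without revealing this loss.

The result therefore supports about 100 cells or clumps surviving to partition, or 100/2.5 = 40 per µL of diluted culture, assuming complete loading. That is probably a lower bound on intact cells, and it does not establish how much autolysis occurred.

The next step is to run one diluted culture alongside its gently prepared cell-free filtrate, loading after both minimal and extended times in PCR mix, with a DNA spike checking filter recovery. Pre-existing DNA should give matching single-positive counts in culture and filtrate. Excess singles in the culture, especially with doubles declining over time, would implicate the procedure. Some procedural lysis seems likely, but its extent cannot be predicted from these counts.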